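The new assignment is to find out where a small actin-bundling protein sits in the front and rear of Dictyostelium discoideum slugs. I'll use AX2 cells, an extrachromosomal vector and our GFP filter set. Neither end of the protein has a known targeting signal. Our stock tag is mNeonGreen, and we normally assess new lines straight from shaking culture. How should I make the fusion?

Our routine would certify the construct under conditions different from those of the experiment. A protein's stability depends on the cell around it, and a developing cell may remove what a dividing one leaves alone. Shaking culture could give me a beautiful pattern, followed by nearly blank slugs. I might then decide that the bundler is eliminated in development, when the fault lay with my tag.

The particular fact to remember is that mNeonGreen can lose most of its signal by the slug stage if its own C-terminus is free, probably because that end prompts degradation. The evidence across labs is uneven, and rescue by putting it first is known only for Lifeact, so my protein needs its own test.

My first choice is mNeonGreen, linker, bundler, stop codon. I'll also build bundler-mNeonGreen and bundler-Achilles with the same vector and promoter. Without changing settings, I'll measure growing cells and the anterior and posterior of about ten slugs per line, subtract background, and divide each slug median by its growth median. Anything far below Achilles gets dropped. I'll confirm localization with an independent marker, and if an N-terminal tag disturbs it, I'll use bundler-Achilles.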